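Put 40% pyridine directly on yeast to recover bound heme, and the reduced-heme signal creeps upward. Damaged cells are probably spilling reducing compounds, so the yeast appear more active than they were. A brief wash at 10% gives steadier readings.

Likewise, a protein fragment that dislodges the scaffold AKAP9 serves well in short experiments on sensory neurons, but lowers survival over days, possibly through accumulation. Dying cells then swell the count that fail to regrow axons. Both tools, used beyond what the sample can bear, add their own harm to the measurement. We ask users to read their bookings with this in mind.

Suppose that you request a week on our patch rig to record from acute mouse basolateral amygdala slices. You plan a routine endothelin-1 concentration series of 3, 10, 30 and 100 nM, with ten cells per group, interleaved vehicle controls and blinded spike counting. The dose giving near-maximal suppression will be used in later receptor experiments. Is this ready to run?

Choosing by the largest response rewards any dose that disables the sample. Your peptide stands where the pyridine and fragment did, and the vulnerable sample is a slice threaded with vessels. These constrict at 1 nM or more, recordings lose stability, probably through displacement of tissue, and spikes cease. Your entire series lies in that range, so its plateau could be mistaken for saturation of neuronal receptors.

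Please redesign it to stay below the vascular threshold. Prepare a 100 nM intermediate, and add 25, 50 or 100 µL per 50 mL of bath for 50, 100 or 200 pM. Image a large vessel in a fresh slice at each dose. Adopt the highest that causes no narrowing and holds series resistance within 15% for 30 minutes. Expect about 200 pM, with only partial suppression.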